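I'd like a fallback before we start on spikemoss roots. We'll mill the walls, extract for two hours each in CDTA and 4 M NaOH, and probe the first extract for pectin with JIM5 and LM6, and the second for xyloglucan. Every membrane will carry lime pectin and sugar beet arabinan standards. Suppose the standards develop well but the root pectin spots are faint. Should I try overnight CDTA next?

Dead antibody is the usual suspect, but good standards would clear it. Notice instead that both your first attempt and your fallback search the same fraction. When a separation sends a target somewhere unexpected, working harder on the expected fraction tends to give a second negative, which then feels like confirmation. Another weak CDTA extract could persuade you that these roots lack pectin, while the tube you reserved for xyloglucan holds most of the signal.

Go to that tube first, ideally in the initial run. Spikemoss pectin epitopes, homogalacturonan included, are released mainly by NaOH, though why is unknown. Probe it with LM6 and JIM5, plus LM19 for unesterified homogalacturonan. Don't withhold JIM5 on the grounds that the esters will be gone, since it still gives a signal after 4 M NaOH. To verify that signal, pretreat arrays with increasing doses of a homogalacturonan-degrading enzyme alongside buffer controls, and genuine binding should fade.

Extra time is no cure, as even 24 hours per solvent leaves much of the wall behind. If both extracts are weak, measure sugars in them, the starting material and the residue, and immunolabel root sections.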